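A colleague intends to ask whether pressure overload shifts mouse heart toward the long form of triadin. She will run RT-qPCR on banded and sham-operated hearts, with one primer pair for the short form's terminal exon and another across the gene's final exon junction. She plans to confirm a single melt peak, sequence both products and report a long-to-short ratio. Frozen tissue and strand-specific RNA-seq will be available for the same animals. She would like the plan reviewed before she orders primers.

The numerator of this ratio needs to change. Normal mouse heart makes a separate sense RNA that starts within the triadin gene, beside the promoter of the antisense lncRNA Trdn-as. Its unannotated first exon joins the long form's remaining 3′ exons, and it has no open reading frame. Her final-junction pair would amplify the identical product from both RNAs, so it could pass both of her checks while overestimating the long mRNA. Strand-specific reverse transcription would not help either, since both templates are sense RNAs.

Some of the signal could be real full-length message. The size of the error is not established, so there is no correction factor to apply. I recommend the following work instead.

First, she should mark where the short form ends and locate the antisense promoter using open chromatin, H3K4me3 and H3K27ac data.

Second, she should inspect the sense-strand junctions in both banded and sham hearts. The feature to find is an exon beside that promoter which splices forward into triadin exons but receives nothing from earlier ones. Where it appears, the later exons must be treated as shared.

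Third, she should use the frozen tissue for a western blot. The long protein is undetectable in normal heart, and the blot will show whether it appears after banding.

Fourth, she should try a pair that bridges the promoter. The forward primer belongs in an exon before it, and the reverse in an exon after it that the short form lacks. Moving both primers upstream is not automatically safe, because polymerase pauses around exons 8–9 and an assay confined there might count RNAs that end early.

Finally, she must validate the new pair, even though it excludes the internal RNA on paper. It should distinguish a sample that makes the long protein, such as skeletal muscle, from heart containing the internal RNA but no long protein.

My recommendation is to order bridging primers and withhold any claim of an isoform shift until the validation and blot are done.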